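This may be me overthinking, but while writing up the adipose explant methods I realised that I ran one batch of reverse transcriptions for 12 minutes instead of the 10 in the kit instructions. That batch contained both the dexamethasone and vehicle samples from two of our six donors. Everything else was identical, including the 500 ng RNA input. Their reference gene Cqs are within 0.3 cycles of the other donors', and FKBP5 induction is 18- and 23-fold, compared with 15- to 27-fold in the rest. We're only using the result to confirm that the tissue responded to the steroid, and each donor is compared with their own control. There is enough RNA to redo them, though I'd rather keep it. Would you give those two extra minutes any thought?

No, I'd keep the cDNA and save your RNA. Two extra minutes of reverse transcription should make no meaningful difference, and each donor's treated and control samples had the same incubation, so any small effect would largely cancel. Your reference Cqs and FKBP5 inductions also agree with those of the other donors.

Note the deviation in your lab book, write "10 to 12 minutes" if the methods give the time, and include all six donors.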